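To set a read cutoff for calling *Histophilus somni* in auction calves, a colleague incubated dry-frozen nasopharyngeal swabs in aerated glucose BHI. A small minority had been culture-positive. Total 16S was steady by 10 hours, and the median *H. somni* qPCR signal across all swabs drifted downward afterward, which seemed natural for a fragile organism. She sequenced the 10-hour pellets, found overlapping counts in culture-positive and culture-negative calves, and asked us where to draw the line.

Most people would first slide the cutoff until agreement with culture was best. No cutoff can separate overlapping groups, however, and this overlap may come from harvesting early. Her median mostly describes negative swabs. In positives, *H. somni* can go on increasing without added CO₂ or supplements, gaining severalfold after total 16S settles.

She should replot her qPCR data by original culture status. If time points are missing, she should incubate known positives and negatives individually in 14 mL of BHI with 1% glucose at 35°C, stirred vigorously under a breathable seal. She should pellet 1 mL at the start and every two hours from 8 through at least 16, then measure *H. somni* and 16S.

The pellets to sequence are those where the positives peak and stand clear of the negatives. About 14 hours is likely, although the evidence is slight and her own curves should decide. Only then should she choose a cutoff. She must validate it on different calves, because agreement in the samples used to choose it will be optimistic.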